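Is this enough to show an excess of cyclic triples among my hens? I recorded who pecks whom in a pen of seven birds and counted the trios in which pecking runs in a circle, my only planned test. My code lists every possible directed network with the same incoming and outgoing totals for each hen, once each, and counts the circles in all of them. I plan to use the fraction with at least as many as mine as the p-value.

Use that fraction, which is the exact one-sided p-value under your null model. Tests like this need repeating with different seeds when the reference networks come from a sequence of edge swaps. Such a sequence can get stuck among near copies, making the answer depend on the particular run. You have listed the entire set of possibilities, so nothing was sampled and a rerun would return the identical number. Just state that you tested the number of cyclic triples by complete enumeration, and give the observed and expected counts.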